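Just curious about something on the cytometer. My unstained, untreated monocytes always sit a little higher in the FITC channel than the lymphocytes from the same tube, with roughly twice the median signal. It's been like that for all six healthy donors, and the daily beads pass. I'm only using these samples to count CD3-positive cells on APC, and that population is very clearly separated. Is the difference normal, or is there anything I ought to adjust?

Yes, that's normal, and you don't need to adjust anything. Monocytes are larger than lymphocytes and contain more flavins and other naturally fluorescent molecules, which are excited by the 488 nm laser and emit right in the FITC channel. A roughly twofold difference is unremarkable, and seeing it in all six donors with passing beads is just what you'd expect from healthy cells on a stable instrument.

It won't affect your CD3 count. Autofluorescence is much weaker in the red, where you read APC, and your positive population is already clearly separated. Keep your current voltages and gates, and don't try to compensate the difference away, since it isn't spillover from a dye.

It would only matter if you later added a dim marker in FITC or a neighbouring channel such as PE. In that case, judge each population against its own background, using a fluorescence-minus-one control, because a threshold set on lymphocytes would make some negative monocytes look positive. For a dim monocyte marker, a bright red-excited dye is usually the easier choice.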